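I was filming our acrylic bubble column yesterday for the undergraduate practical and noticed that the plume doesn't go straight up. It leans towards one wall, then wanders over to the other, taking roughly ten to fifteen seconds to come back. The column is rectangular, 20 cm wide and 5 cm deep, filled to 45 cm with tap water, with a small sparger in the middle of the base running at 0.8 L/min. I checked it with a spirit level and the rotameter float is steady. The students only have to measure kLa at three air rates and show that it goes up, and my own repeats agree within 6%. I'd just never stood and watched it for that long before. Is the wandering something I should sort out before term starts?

No, the wandering is normal, and your column is ready for term. A central plume in a flat column sheds circulation cells on alternate sides, and these push it back and forth even when the column is level and the air is steady. It typically appears once the water depth exceeds about one and a half to two times the width. Yours is 2.25 times, and ten to fifteen seconds is a reasonable period at that air rate.

It won't spoil the practical either. The swinging helps mix the liquid, and reaeration takes minutes, so each curve averages over many swings. Your 6% repeatability already includes any effect it has.

For the handout, I'd just add three things:

1. Use well separated air rates, such as 0.4, 0.8 and 1.6 L/min, so that the rise in kLa comfortably exceeds the scatter.
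2. Keep the fill height and probe position the same between runs, so that the results are comparable.
3. Expect the plume to sway, and fit straight through any small ripples in the oxygen trace, using roughly 20 to 80% saturation.

Your film would make a good introduction, and students could time ten swings while they wait for the oxygen to climb. They should find that the period shortens as the air rate goes up.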